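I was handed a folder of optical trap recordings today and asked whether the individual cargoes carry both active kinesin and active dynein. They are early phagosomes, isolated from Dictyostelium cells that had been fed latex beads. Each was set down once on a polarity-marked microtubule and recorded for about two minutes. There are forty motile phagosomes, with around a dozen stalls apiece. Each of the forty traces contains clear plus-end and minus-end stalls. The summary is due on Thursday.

I should score these recordings as they stand and report both motors on all forty motile phagosomes.

A single placement would trouble me if a cargo had pulled only one way. Just a small part of its surface faces the microtubule, so an opposing motor could sit out of reach through any number of stalls. I would then have to lift that cargo, let it tumble with the trap off, and test it again before calling anything absent.

Here every trace already has stalls toward each end. Both motors reached the track and generated force, and no other orientation could undo that observation. Going back to the microscope would leave every assignment unchanged.

I will do the ordinary checks, confirming the polarity marks and applying our usual force and duration criteria for a stall. Then I will tabulate the plus-end and minus-end stalls for each phagosome and choose a representative trace for the figure. The summary will say that the conclusion covers the motile phagosomes in this preparation.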